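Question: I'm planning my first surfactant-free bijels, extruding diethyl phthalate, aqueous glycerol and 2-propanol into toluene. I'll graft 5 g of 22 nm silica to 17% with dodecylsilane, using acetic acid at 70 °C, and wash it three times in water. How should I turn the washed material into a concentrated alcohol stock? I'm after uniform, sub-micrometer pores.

Best answer: Think about the condition of the particles at the moment they leave water. Replacing a solvent is easily treated as a fresh start, but an ionizable surface can go on behaving according to its earlier bath.

Your earlier bath will be at about pH 3, because three washes don't undo the acid from grafting. Go directly into alcohol and you risk coarse pores, with large differences between center and edge. You would probably waste time on the extrusion settings. More ionized silica can give domains around ten times smaller, even though its contact angle is much the same. That is an empirical fact without a proven explanation, so don't assume ever more charge is better.

The stock should be made from an aqueous dispersion at pH 7–8, and pH 7 is the starting point for 17% coverage. Redisperse the third pellet in water, stir, and add 0.1 M NaOH dropwise until the reading settles there. Avoid overshooting, as silica dissolves above pH 10. Now spin down and redisperse in 2-propanol twice, ending at 30–40 wt%, and use enough to give 16 wt% particles in the precursor.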